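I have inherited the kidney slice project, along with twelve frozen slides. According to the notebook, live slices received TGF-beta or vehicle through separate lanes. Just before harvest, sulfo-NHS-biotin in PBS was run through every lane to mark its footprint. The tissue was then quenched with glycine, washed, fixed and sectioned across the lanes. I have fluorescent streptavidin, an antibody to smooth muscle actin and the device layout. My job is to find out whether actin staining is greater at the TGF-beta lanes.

I first need to decide whether the lane marks will survive buffer. Had the live slices been marked with Hoechst or SYTOX Green, I would photograph the sections dry and align the staining afterward, since those dyes can escape to all nuclei when even fixed sections get wet.

The notebook says sulfo-NHS-biotin, though. That reagent forms covalent bonds with protein amines, and the excess was quenched and washed away. The mark is part of the fixed tissue, so I have no reason to add a dry imaging round.

I will rehydrate, permeabilize and block normally, then stain with streptavidin and the actin antibody in separate colors. I can add a nuclear counterstain, mount the sections and collect every channel together. Kidney contains endogenous biotin, so I will check that the bands sit on the delivery surface and match the device layout.

I will center equally wide and deep strips on those bands without looking at actin. Then I will compare actin-positive area per tissue area between the TGF-beta and vehicle lanes.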